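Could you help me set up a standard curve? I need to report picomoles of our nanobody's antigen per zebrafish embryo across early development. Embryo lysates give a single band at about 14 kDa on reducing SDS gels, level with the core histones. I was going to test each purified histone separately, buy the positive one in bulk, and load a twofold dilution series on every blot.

Your standard may need to be a dimer. A nanobody can give one band yet require H2A–H2B, whose overlapping subunits probably rejoin after transfer. Separate histones would then show nothing.

Before buying, add H2A plus H2B and H3 plus H4 lanes beside the individual proteins, matching each histone's amount and keeping your gel conditions. If only a pair reacts, confirm by overlaying each blotted subunit with its soluble partner and by ELISA of complex against subunits. Then calibrate with that complex, checking recovery from spiked lysate because reassociation may vary.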